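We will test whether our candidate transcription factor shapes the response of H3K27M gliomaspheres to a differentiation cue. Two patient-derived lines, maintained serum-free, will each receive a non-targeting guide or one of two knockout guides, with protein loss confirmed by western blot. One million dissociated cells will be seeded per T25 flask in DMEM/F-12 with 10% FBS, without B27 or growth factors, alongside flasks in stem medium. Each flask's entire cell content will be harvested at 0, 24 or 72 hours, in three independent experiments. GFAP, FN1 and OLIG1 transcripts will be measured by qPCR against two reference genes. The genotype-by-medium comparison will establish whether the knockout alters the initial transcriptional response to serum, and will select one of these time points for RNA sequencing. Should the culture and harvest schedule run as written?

Seeding density could distort this comparison in either direction. Sparse cells may survive dissociation and growth factor withdrawal poorly, while crowded cells deplete the medium and change expression through contact. One million cells in a T25 is 40,000 per square centimeter, a moderate density that should leave room for three days of growth at typical patient-derived glioma doubling times of a couple of days or more.

Attachment is another candidate, because serum encourages these cells to adhere and the knockout might alter that. Collecting only the adherent layer would then compare different subpopulations. Harvesting each flask's entire contents removes that selection. Omitting B27 could be harsh in very low serum, but 10% FBS ordinarily supplies ample support and is a conventional differentiation cue. Serum addition and supplement withdrawal act together here, yet every genotype receives the same switch, so the interaction remains interpretable as a response to that cue.

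A much earlier harvest would favor direct transcriptional effects but catch dissociation stress before GFAP, FN1 and OLIG1 had moved much. A much later one would allow fuller differentiation but increasingly reflect differences in growth and survival. The 24 and 72 hour samples fall usefully between these limits. Mature differentiation might take a week or longer, but the stated aim is the initial transcript response, and sequencing will use a time point actually tested.

Baseline effects of the knockout are covered by the zero hour and stem medium samples. Two guides with confirmed protein loss in two lines address off-target and line-specific effects, while two reference genes and three independent experiments are adequate for choosing a time point.

None of these concerns warrants a change. With fairly high confidence in the design, whether or not the knockout proves to have an effect, the culture and harvest schedule should run as written.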